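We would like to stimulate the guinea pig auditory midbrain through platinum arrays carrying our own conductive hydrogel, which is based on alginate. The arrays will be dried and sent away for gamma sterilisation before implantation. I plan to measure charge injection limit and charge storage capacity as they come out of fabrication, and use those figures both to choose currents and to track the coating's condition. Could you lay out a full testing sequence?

The most important addition is a measurement after sterilisation and full rehydration. PEDOT/PVA-taurine on platinum rings has a lower injection limit in saline after drying and ethylene oxide, although its storage capacity initially looks unchanged. Your gel and sterilisation method differ, so that is a reason to check yours before trusting fresh figures.

1. Give the new arrays 24 hours in buffered saline, then measure impedance, storage capacity and injection limit.
2. To obtain the limit, deliver charge-balanced biphasic pulses with a fixed 100 microsecond phase. Take the access voltage away from the voltage at the close of the cathodic phase, and step up the current until the remainder is −0.6 V against Ag/AgCl. Divide the product of current and phase width by geometric area.
3. Dry for at least 24 hours, sterilise, soak for a further 24 hours and repeat all three measurements. Also measure the limit at any other phase width you will use in animals, since only matching widths can be compared.
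4. Average each array's sites and divide its processed limit by its fresh limit. This ratio shows whether your coating loses anything, and how much. Steady storage capacity cannot settle that.
5. Push spare processed arrays into 0.6% agarose at 2–6 mm/s and retest them against their sterilised values. Inspect them too, because electrical readings can overlook peeling elsewhere on the array.
6. Recheck polarisation after implantation, as saline does not establish a safe limit in tissue. Limit testing of coated electrodes can cause severe adverse effects in awake rats. The precautions there are light anaesthesia, 25 microsecond pulses, and staying within both 2 mA and bare platinum's limit. Take those as the starting point when agreeing a guinea pig procedure with your veterinarian.

Keep the fresh figures for monitoring fabrication, and track each implant from its sterilised, rehydrated limit.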